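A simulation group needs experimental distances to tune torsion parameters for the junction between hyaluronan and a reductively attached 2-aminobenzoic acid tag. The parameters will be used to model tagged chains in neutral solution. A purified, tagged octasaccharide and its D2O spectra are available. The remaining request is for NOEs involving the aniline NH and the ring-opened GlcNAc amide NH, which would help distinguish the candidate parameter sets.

Torsions are fitted to distances, and distances come from cross peaks that solvent exchange weakens. A poorly chosen pH can thus end up built into the force field.

Suppose, as seems likely, that the aniline exchanges at kA[H+] and the amide at kB[OH−]. Their summed loss is least when these terms are equal. Substituting [OH−] = Kw/[H+] gives [H+]² = kB·Kw/kA, or pH = [pKw + log10(kA/kB)]/2.

Inserting generic constants gives 7.5 to 8, which can be nearly two units too low for this junction. Expect an optimum nearer 9.4, with the amide still usable. Since that expectation is based on a single shorter compound, locate the optimum directly. Follow both protons in 95% H2O and 5% D2O from pH 6 to roughly 10, most densely beyond 8.5, at the acquisition temperature. Record the NOESY where the limiting signal is strongest.

The simulations concern neutral solution, so also assign proton and carbon shifts at pH 6 and the selected pH. If they agree, tune against ensemble-averaged NOEs and three-bond couplings. If they differ substantially, the targets may apply only in base.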